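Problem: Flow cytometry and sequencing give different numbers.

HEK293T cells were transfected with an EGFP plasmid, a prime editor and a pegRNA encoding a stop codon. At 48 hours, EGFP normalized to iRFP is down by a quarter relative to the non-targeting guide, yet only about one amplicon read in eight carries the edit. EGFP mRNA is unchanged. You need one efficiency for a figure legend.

Quote the sequencing result, calculated as exact-edit reads over all aligned reads. Fluorescence loss tends to run high because an on-target nickase can cut protein output with no edit and no fall in mRNA. Non-targeting guides miss this effect.

To measure it, repeat the experiment with added wells receiving your pegRNA and reverse-transcriptase-free Cas9 H840A. The background is 1 − K/N, where K is their normalized signal and N is the non-targeting signal. It may explain only part of the gap, so do not reuse it as a correction for other pegRNAs.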